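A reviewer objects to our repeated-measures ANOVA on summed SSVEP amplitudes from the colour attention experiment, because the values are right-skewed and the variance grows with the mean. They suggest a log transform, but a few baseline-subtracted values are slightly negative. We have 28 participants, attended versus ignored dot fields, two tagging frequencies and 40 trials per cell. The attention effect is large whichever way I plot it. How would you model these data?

I'd keep the repeated-measures ANOVA and apply an inverse hyperbolic sine transform, asinh(x/c). It behaves like a log for large values but is nearly linear around zero and accepts negatives, so it addresses the reviewer's concern directly. Your negative values are legitimate noisy estimates of small responses, so don't drop them or set them to zero.

Average the 40 trials per cell as before, sum the baseline-subtracted harmonics, and transform the four resulting values per participant. Choose one c without reference to the attention effect, such as the median noise amplitude summed over the same harmonics, and confirm that halving or doubling it leaves the conclusion alone. Then fit attention by frequency, and inspect residuals against fitted values and Q-Q plots of the within-participant contrasts. In a two-by-two design, those contrasts are what need to be roughly normal, and sphericity holds automatically.

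If the reviewer wants a true log, use the summed amplitudes before baseline subtraction, which are always positive. That gives an attended-to-ignored ratio, although the included noise pulls it towards one, so check that noise is similar across attention conditions. A Gamma mixed model with a log link on the same positive values is another option, with participant intercepts and attention slopes, but it is mainly worthwhile if you have missing cells or covariates. I'd avoid adding an arbitrary constant before logging, because the lowest values can then become very influential.

The result to watch is the attention by frequency interaction. If attention multiplies both responses by the same factor, the frequency with the larger response shows a larger gain in microvolts, so a raw interaction may vanish after transformation. That would be consistent with proportional gain.

In your reply, report the transformed analysis alongside the original, plot each participant's paired values in microvolts, and give the mean attention difference with a 95% interval from bootstrapping participants. With a large effect and 28 people, I'd expect the conclusion to stand.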